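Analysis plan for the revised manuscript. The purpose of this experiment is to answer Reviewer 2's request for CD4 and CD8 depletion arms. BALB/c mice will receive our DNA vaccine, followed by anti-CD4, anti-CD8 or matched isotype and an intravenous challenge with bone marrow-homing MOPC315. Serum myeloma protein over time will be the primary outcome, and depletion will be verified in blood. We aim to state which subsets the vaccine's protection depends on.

Rationale. Growth of this myeloma in vaccinated BALB/c mice appears to be reduced by anti-CD4. Such an effect could counterbalance the removal of protective cells, so the requested arms alone could wrongly suggest that CD4 cells are unnecessary. Isotype antibody does not engage the target, and blood counts do not report the antibody's other actions.

Does the cause matter? Action on the tumor itself is possible, as the cells appear to express CD4. Elimination of host regulatory T cells is also possible. Either would compromise the inference, so the following steps apply regardless.

Step 1. We will add unvaccinated, challenged groups receiving each depleting antibody or its isotype. They will run concurrently, with the doses and timing used in vaccinated groups.

Step 2. We will compare myeloma protein trajectories between antibody and isotype within unvaccinated mice. A slower rise under antibody will be taken as an effect able to mask lost protection. This contrast cannot detect effects that emerge only after vaccination, so a null result will not by itself establish that a subset is dispensable.

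Step 3. We will make the same comparison within vaccinated mice. Clear loss of protection will be reported as evidence that the subset contributes. CD8 depletion is known to reverse vaccine protection in this model, and that outcome will be read conventionally.

Step 4. If Step 2 shows slowing, we will attempt adoptive transfer. T cells from vaccinated donors will be divided, the subset will be sorted out of one portion, and separate naive recipients will receive each portion before challenge. As success in this setting is not established, a small pilot will precede any full experiment.

Step 5. Wherever depletion leaves protection intact or stronger and an offsetting effect has not been excluded, we will show the reviewer all curves and state that the subset's role remains undetermined.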